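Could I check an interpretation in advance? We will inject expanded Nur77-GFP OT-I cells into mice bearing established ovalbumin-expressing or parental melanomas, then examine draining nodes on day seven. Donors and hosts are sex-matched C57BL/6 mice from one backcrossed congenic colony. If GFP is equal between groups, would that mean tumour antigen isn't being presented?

Rejection of the donors is an unlikely worry, given your matched mice.

I would look instead at using one late snapshot to rule out an event that could happen at any time that week. A changeable signal can miss earlier activity, or sit on a background that hides it.

Your snapshot is GFP in previously stimulated cells, so you might dismiss presentation that really occurs. In chronic Toxoplasma infection, this reporter can fail to separate antigen-positive from antigen-negative mice while division separates them severalfold. The cause is unknown, and I can only suspect the same in tumours.

Settle it by staining with CellTrace Violet after expansion, just before injection. Gate donors congenically and compare the fully diluted percentage between the two tumour groups. The parental tumour is your negative, since even a distant node can hold divided cells. Consistently greater dilution with ovalbumin would demonstrate recognition despite equal GFP. Give the reporter a say only if it also separates those groups.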